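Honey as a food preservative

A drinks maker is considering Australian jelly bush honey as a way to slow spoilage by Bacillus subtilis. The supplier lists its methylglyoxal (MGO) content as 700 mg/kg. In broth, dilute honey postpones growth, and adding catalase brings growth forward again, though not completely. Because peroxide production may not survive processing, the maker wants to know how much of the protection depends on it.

Catalase can also weaken inhibition by MGO alone, so crediting its whole effect to the honey's peroxide can overstate that share. Catalase-only and peroxide-spike controls cannot expose this error.

Prepare artificial honey containing 700 mg/kg MGO. Dilute it and the real honey identically over 1–32% w/v, each with and without catalase. Include untreated, catalase-only and sugar-only wells. Inoculate about 1,000 cells/mL and record optical density (OD) for 24 hours, since delayed cultures usually reach normal density eventually.

Find when each well reaches 10% of the untreated maximum blank-corrected OD. Subtract the time for broth with the same catalase treatment to obtain the delay, D. Report wells that never cross as over 24 hours and omit them from subtraction. At each dose, calculate:

P = D(honey) − D(honey + catalase)

R = D(MGO) − D(MGO + catalase)

The peroxide share lies roughly between (P − R)/D(honey) and P/D(honey). Unless P exceeds R beyond replicate error, no peroxide contribution has been shown. Evidence for this rescue is limited and the adjustment is unvalidated, so also measure peroxide in the diluted honey.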